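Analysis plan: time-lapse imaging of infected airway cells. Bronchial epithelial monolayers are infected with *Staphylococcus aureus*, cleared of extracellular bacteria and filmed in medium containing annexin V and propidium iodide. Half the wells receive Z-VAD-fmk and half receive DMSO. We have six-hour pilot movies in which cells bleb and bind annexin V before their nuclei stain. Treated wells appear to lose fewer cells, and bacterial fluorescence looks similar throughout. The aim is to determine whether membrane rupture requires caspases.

The drug comparison cannot meet this aim alone. Z-VAD-fmk also inhibits staphopain A, a secreted bacterial cysteine protease that promotes epithelial death with the same blebbing and annexin V binding. Bacteria invade, escape phagosomes and begin replicating normally without it, so matching fluorescence does not exclude this target. Host cathepsins and calpains are further possibilities.

1. We will confirm that our strain secretes staphopain A.
2. We will titrate Z-VAD-fmk against the purified enzyme using a fluorogenic substrate, covering the imaging dose. Controls will be vehicle, no enzyme and E-64, which is the stronger inhibitor.
3. The primary comparison will be drug against DMSO in wild-type, staphopain A-deficient and complemented infections. For each, we will take the fraction of cells positive for propidium iodide, subtract the matched uninfected fraction, and calculate protection as 1 − (drug fraction / DMSO fraction).
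4. Filming will continue until the mutant ruptures enough cells to give a stable denominator. Most early lysis is expected to disappear without the protease, but the mutant may catch up by about ten hours.
5. We will infect caspase-knockout and parental cells, and use a caspase reporter to time activation against dye entry in individual cells. Late activation occurs in staphopain-driven death and will not count as evidence of cause.

Protection that persists in the mutant will indicate a target besides staphopain A. Protection that disappears will fit either direct inhibition or caspases acting downstream of the protease, which the knockout should help distinguish. We will not substitute E-64d, which shares the ambiguity, or protease added to the medium, since killing requires cytosolic bacteria.

Direct inhibition is established only for purified enzyme, and the drug-treated mutant and knockout arms rest on reasoning. Until they are complete, we will report the reduction in rupture and its timing, stating that inhibition of caspases, staphopain A or both could explain it.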